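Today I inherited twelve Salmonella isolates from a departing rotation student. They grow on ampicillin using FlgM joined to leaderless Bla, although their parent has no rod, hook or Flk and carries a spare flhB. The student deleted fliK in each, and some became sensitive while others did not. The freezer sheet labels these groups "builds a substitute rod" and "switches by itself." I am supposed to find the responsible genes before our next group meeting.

Neither label follows yet. The FliK-independent group may never switch at all, since secY prl alleles let Sec export leaderless Bla, and covering flhB makes them prominent. I'll remove fliP from all twelve, then read secY in whichever stay resistant.

The FliK-dependent group needn't build anything. A partly crippled export pore can let FliK act on FlhB without a rod, presumably by slowing its passage, though that explanation is inferred. I'll sequence fliQ first, followed by fliP and fliR, and check that returning flk shuts their late export off.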